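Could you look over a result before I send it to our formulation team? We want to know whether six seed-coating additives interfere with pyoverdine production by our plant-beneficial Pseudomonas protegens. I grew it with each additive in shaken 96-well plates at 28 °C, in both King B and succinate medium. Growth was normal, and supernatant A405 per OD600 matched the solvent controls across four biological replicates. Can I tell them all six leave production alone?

Retest in flasks first. Your two media shared one vessel type, and even shaken wells can run short of oxygen. If that holds down pyoverdine in the controls, an inhibitor can look inactive. The evidence comes from one P. aeruginosa strain, so you need to check your species directly.

Grow 5 mL succinate cultures in 50 mL Erlenmeyer flasks at about 180 rpm, keeping to that one-tenth fill. Include all six additives, each at the highest screened dose that left growth normal. Run plates alongside with matching inoculum, medium, solvent and temperature. Give each format its own solvent controls and at least three biological replicates, and sample at comparable growth phases.

Correct supernatant A405 with additive-only blanks and divide by OD600. Within each format, calculate R = treated/control with a confidence interval. Compare the controls too, since lower production in wells suggests the plate is limiting.

Clear an additive, under the conditions tested, if both intervals exclude a meaningful change. Where the formats disagree, report both and run a dose response in the responsive one.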